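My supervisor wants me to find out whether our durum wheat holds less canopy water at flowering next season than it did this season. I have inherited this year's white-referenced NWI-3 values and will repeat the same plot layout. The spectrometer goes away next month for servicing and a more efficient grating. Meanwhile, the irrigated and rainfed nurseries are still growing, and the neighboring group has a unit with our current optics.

The replacement grating could shift NWI-3 despite white referencing, and I would mistake that for a season effect. Little is published, so I need overlap measurements.

Before shipping, I will read wet and dry plots simultaneously with ours and the neighbors' unit, matching viewing geometry, panel, and smoothing. Afterward I will repeat this, provided theirs stays unchanged and stable. Next season's correction is then mean(old − neighbor) + mean(neighbor − new), added to each value. If differences vary with wetness, I will chain Deming fits instead. I will check reserved plots and carry both calibrations' uncertainty forward.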